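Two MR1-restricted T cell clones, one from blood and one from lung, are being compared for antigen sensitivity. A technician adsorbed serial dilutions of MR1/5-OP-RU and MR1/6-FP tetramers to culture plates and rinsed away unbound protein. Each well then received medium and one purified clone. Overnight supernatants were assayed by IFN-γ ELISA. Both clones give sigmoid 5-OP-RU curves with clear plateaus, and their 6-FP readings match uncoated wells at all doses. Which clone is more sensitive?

Fit each clone's 5-OP-RU curve and compare the EC50 values in the ordinary way. The questions below explain why that is sufficient and how to do it.

**1. Is any further validation of the negative control needed first?**

No further validation is needed for this comparison. Extra care is called for when soluble tetramer is added to dendritic cells, which take it up and can move its ligand onto their own MR1. In those cultures, the 6-FP curve can turn upward at its highest doses despite being flat with immobilized reagent. That finding is confined to one clone and has not been explained, so anyone using that format should check each dose with the presenting cells in the wells.

Here, the protein was adsorbed to plastic and purified T cells were the only cells added. The control has already stayed negative across the range in the very format being analyzed.

**2. What are the steps of the calculation?**

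First, convert absorbances to IFN-γ concentrations with the ELISA standard curve. Second, subtract each clone's mean reading from uncoated wells. Third, plot the replicates against log coating concentration and fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h describes steepness. Allow each clone its own top, since maximal secretion can differ independently of sensitivity. Fourth, use an extra sum-of-squares F-test to compare a model with a shared EC50 against one with separate values. Show the 6-FP points on the graph without fitting them, because a flat line has no EC50.

**3. What should the technician conclude?**

If the test supports separate values, the clone with the lower EC50 is more sensitive to plate-bound MR1/5-OP-RU. Otherwise, these data do not resolve a difference. She should report both estimates as coating concentrations with confidence intervals, give their ratio, and state that neither clone responded to MR1/6-FP under these conditions.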